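Oleate-coated quantum dots gather at the surface of carboxylated polystyrene beads. Titration then finds more carboxyl groups, although fewer molecules can be attached, probably because the dots obstruct the original groups while their coating supplies unusable ones. True capacity is found by binding a reporter, releasing it and measuring it. In general, a test that responds alike to wanted and unwanted structures overestimates the wanted one.

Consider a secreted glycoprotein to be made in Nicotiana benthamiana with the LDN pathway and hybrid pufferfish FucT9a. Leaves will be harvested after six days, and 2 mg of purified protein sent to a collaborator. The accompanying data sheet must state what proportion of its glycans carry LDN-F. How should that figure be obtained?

The convenient measure, lost soybean agglutinin binding, is as undiscriminating as the titration. It treats masked GalNAc and missing GalNAc alike. Here it would inflate the figure, because FucT9a yields considerable fucosylated terminal GlcNAc, whereas schistosome FucTD and FucTE suppress binding with mostly LDN-F.

The products must therefore be measured individually. Release glycans with PNGase A, and acquire mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Check that a control without added fucosyltransferase digests completely. Both fucosylated antennae resist, with LDN-F heavier by 203 Da. Divide each product's intensity by the total after digestion, and enter both shares as semiquantitative estimates.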